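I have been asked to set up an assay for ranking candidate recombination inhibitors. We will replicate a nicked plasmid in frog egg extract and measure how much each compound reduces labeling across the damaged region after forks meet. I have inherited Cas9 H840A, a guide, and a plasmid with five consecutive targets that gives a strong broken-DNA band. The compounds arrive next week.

Those five targets could suppress repair before I add any compound, probably because Cas9 stays bound. I would have nothing left to inhibit.

Any nick will serve, so I will alternate six tet operators with five same-strand Nb.BsmI sites, nick, and gel-purify away the enzyme. I will prebind Tet repressor for an hour and supplement the extract with it to prevent resealing. Before ranking anything, I need the vehicle reaction's normalized signal, relative to a repressor-free control, to exceed 1 − f/2, where f is the measured collapsed fraction.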